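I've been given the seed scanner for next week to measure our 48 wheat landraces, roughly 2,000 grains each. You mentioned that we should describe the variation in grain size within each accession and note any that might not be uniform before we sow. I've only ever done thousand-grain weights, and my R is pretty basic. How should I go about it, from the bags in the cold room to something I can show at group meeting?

Aim for one row of measurements per grain, a summary per accession and one figure comparing all 48. Use the first morning to take two accessions right through to a plot, then allow about twelve a day.

1. Let the bags reach room temperature while closed, to avoid condensation. Mix each and sample from several places, because grains sort by size. You'll need roughly 80 to 100 g.

2. Remove chaff and broken grains, but keep small, whole ones. Weigh the sample, so the scanner's count also gives you thousand-grain weight.

3. Check the calibration, keep the settings fixed and spread the grains so they don't touch. Export length, width and area, save the images and name files by accession. Clean the tray between bags, and scan a second sample of five accessions to check repeatability.

4. In R, load tidyverse and combine the exports with `grains <- read_csv(list.files("scans", pattern = "csv$", full.names = TRUE), id = "accession")`, assuming one file per accession. Check extreme values against the images, since double-sized grains are usually two touching.

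5. Use `group_by()` and `summarise()` to get each accession's count, median, 10th and 90th percentiles and coefficient of variation (CV, standard deviation divided by mean).

6. Plot with `ggplot(grains, aes(length)) + geom_histogram(bins = 40) + facet_wrap(~accession)`, substituting your column name, and repeat for width. With only 48, you can inspect every panel for two peaks, shoulders or unusual spread. Avoid default `vioplot` violins for this, as they can smooth two close peaks into one even with thousands of grains. For borderline panels, run `diptest::dip.test()` on that accession's lengths. A small p-value suggests more than one peak, though coarsely rounded measurements can also cause it.

7. Look at the grains from those accessions. Two length peaks with different colours or shapes suggest a mixture, whereas a tail of thin grains more often means poor filling.

For group meeting, show the histograms, a ranked CV plot and photographs of the doubtful accessions. Call them "possibly mixed", because size also varies within an ear, and one peak doesn't prove genetic uniformity. Sowing the contrasting types in separate rows will show whether the differences are inherited.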